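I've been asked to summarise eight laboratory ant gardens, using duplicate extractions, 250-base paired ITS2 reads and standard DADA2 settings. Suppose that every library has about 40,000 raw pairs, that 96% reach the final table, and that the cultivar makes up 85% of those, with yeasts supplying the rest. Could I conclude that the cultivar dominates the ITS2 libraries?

I'd be making a claim about everything from the portion that passes inspection. That goes wrong when the excluded portion is sizeable and unlike the remainder. In ITS2 work, a genus such as Trichoderma can have reads that turn bad midway, fail filtering or merging, and disappear despite being the majority, unless they are window-trimmed beforehand.

Is there room for a hidden majority here? Only 4% of the raw pairs would be missing. Even if all of them belonged to one overlooked genus, the cultivar would still account for 0.85 × 0.96, or about 82%, of the input. No allocation of the rejects could unseat it.

So yes, the conclusion would hold. I'll keep the standard settings and report that the cultivar dominates the ITS2 reads in all eight gardens.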